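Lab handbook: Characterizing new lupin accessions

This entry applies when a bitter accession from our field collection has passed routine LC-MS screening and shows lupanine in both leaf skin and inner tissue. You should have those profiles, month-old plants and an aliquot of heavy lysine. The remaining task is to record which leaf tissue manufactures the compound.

1. Deliver the lysine through the petioles of unpeeled, detached leaves. Epidermis incubated alone can lose practically all its alkaloids within hours and be wrongly scored negative.
2. Harvest at 0, 6, 10, 18 and 24 hours, because spreading obscures the origin.
3. Peel only then, and freeze immediately to preserve the distribution.
4. Identify the fraction leading in labeled lupanine abundance and percent labeling, since sources usually lead in both.
5. Measure labeled lysine, because uneven delivery could explain that lead.
6. Verify by pathway gene expression or early imaging, since feeding cannot exclude import.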